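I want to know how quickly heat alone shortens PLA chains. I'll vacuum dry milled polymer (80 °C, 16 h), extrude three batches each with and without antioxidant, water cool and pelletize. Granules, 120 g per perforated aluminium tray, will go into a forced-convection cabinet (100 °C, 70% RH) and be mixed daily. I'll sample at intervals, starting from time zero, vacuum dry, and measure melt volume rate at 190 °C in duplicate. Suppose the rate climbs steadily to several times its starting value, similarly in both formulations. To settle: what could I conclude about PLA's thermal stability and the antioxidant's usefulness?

If this experiment misleads you, the likeliest culprit is the cabinet atmosphere. At 100 °C, 70% RH means about 70 kPa of water vapour, and perforated trays and daily mixing expose every granule to it. PLA is well above its glass transition of roughly 60 °C, so water should penetrate the pellets within hours and cleave ester bonds. The resulting acid end groups catalyse further cleavage.

Your controls cannot reveal this. Initial drying protects the polymer during extrusion, and final drying prevents hydrolysis in the melt tester, but neither reverses scission in the cabinet. Both formulations receive the same water, so their agreement offers no reassurance.

For heat alone to explain your result, dry scission would have to rival hydrolysis. That is very unlikely, since dry PLA changes slowly at 100 °C, whereas these humid conditions should shorten chains substantially within hours to days. Because melt viscosity scales roughly with molar mass to the power 3.4, a fourfold rise in flow needs only about a one-third fall in molar mass.

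You could therefore conclude that your PLA degrades under hot, humid conditions, almost certainly mainly by hydrolysis, and that the antioxidant gives no evident protection there. You could not infer its dry thermal stability or dismiss the antioxidant, which targets radical oxidation. Age dried granules at 100 °C under dry nitrogen or vacuum to isolate heat, and in dry air to test the antioxidant, keeping the humid arm for comparison. Expect much slower changes, and use repeated extrusion if processing protection is what matters.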